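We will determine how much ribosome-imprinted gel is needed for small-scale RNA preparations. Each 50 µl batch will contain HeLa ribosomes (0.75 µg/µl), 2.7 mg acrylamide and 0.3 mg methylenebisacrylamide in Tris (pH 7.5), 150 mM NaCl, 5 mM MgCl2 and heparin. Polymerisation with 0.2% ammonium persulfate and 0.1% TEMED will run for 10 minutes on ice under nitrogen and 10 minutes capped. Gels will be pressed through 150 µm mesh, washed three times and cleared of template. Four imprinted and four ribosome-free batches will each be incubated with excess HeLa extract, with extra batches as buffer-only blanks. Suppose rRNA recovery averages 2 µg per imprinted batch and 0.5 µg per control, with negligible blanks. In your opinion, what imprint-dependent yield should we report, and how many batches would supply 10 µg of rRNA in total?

Your controls separate the two numbers you need. Each imprinted batch recovers 2 µg, of which 0.5 µg would be recovered without a template, leaving 1.5 µg attributable to imprinting.

I would first consider leftover template, since each batch starts with 37.5 µg of ribosomes, or roughly 20 µg of rRNA. Release of about 7% of that would account for the whole difference. However, it would also appear in imprinted batches incubated with buffer alone, and your blanks are negligible. The recovered RNA therefore comes from the extract, and it is well within what the template input could allow.

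Radicals during polymerisation or shear during sieving might also damage the ribosomes, leaving casts of imperfect particles. The conditions are fairly gentle, with a brief, initially cold reaction and magnesium to preserve structure. A few RNA nicks or oxidised residues would hardly alter the overall shape, and sieving happens after the gel has set, on a scale thousands of times larger than a ribosome. More importantly, any capacity lost through damage is already included in your measured recovery. It could mean that better gels are possible, but it would not change how much these gels deliver. Likewise, you need not show that every captured ribosome sits in a perfect cavity to report a yield that depends on imprinting.

I would report an imprint-dependent yield of 1.5 µg of rRNA per 50 µl batch, or 30 ng per µl of gel, alongside the total of 2 µg and the fourfold recovery over control. For 10 µg in total, you need five batches, or 250 µl of gel, because the background-bound rRNA is collected too. That assumes the same excess of extract per batch, and a sixth would give you some margin. You would need seven only if the 10 µg had to be entirely imprint-dependent.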